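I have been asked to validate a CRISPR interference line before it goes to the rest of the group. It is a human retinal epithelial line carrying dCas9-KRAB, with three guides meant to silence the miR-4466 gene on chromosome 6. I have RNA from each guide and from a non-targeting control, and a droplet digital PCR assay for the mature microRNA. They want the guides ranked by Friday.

A quick ranking could reject three working guides. Mature RNA reports on silencing only to the extent that the silenced locus supplies it, and miR-4466 also matches the transcribed spacer of ribosomal DNA (rDNA). Older assemblies omit most of those repeats, and my guides would leave hundreds of them alone.

First I will search a telomere-to-telomere assembly with the mature sequence, since the annotated hairpin's flanks could hide other matches. Each hit is only a candidate, because a transcribed repeat need not yield mature RNA.

Then I need two measurements per guide. I will rank the guides on the chromosome 6 primary transcript, using primers in unique flanking sequence, and separately calculate mature RNA in guide cells divided by mature RNA in control cells. A synthetic RNA pool lacking miR-4466 will be my blank. If both measurements fall together, the annotated locus is probably the main supplier. If only the primary transcript falls, even after time for turnover, another source becomes plausible.

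Evidence on rDNA origins is mixed between labs, so I will not label this line a knockdown until our own mature RNA counts drop.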